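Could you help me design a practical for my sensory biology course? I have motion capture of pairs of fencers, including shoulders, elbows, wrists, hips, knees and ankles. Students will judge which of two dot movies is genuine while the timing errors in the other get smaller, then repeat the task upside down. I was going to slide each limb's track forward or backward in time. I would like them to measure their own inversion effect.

Slide the individual joints instead. With whole limbs displaced, your class will probably get about the same threshold both ways up. The likely reason is that well-formed limbs keep the fake looking human. Once shoulder, elbow and wrist disagree, only the genuine movie looks human, and inversion weakens that cue.

1. Drop the head and retain three random limbs for every fencer.
2. Cut genuine and fake movies independently, each lasting S = 1.5 seconds, with spare recording at both ends.
3. For each fake figure, generate three offsets within ±kS/2, with k controlling difficulty.
4. Give each limb all three, one per joint, in a new random order. This is the essential step.
5. Display half the dots at a time, relocating them asynchronously after 120 milliseconds.
6. Have students find their 75 percent correct k with one staircase for upright pairs and another for inverted pairs.

Expect the inverted value to be about double. Evidence beyond two-person fights with short-lived dots is thin, so try it yourself before class. Your original version, with one of the three offsets per limb, makes an instructive control.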